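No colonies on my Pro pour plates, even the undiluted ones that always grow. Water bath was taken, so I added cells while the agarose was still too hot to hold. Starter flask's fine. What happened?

You almost certainly cooked the cells. Too hot to hold usually means above 50°C, and Prochlorococcus tolerates little above 30°C. That fits a healthy starter and blank plates at every dilution.

For the repeat:

1. Use low melting point agarose at your usual concentration, typically about 0.28%, so it stays pourable when cool.
2. Cool it to about 28 to 30°C. If the bath is taken, use an incubator or a tub of water at that temperature. Swirl, and check a thermometer in a matching bottle of water that started equally hot.
3. Add the cells last and pour straight away. If you use a helper such as Alteromonas, that also goes in after cooling.
4. Start the plates in dim light, and inoculate a tube of liquid medium from the same starter as a control.

Replate now while the starter is in exponential growth. If the old plates are younger than your usual time to colonies, keep them, but don't use them for counts.

If properly cooled plates also fail while the liquid control grows, try a fresh helper culture or pyruvate stock, whichever you use against peroxide, and then another batch of agarose.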